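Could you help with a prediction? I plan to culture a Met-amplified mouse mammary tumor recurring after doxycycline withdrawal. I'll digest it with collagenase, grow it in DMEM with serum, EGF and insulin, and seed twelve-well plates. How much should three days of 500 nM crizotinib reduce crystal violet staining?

Your cells will be tested in simpler surroundings than they came from, and effects that require a second ingredient vanish when it is missing. Cyanobacteria show that pattern, for unknown reasons: a solvent layer that seems harmless on nitrate can inhibit them on urea.

Your second ingredient may be Met's ligand, HGF, which tumor stroma can provide. If vehicle wells barely grow without it, staining will hardly differ, falsely suggesting resistance.

Amplified cells can still require HGF, and your supplements may not replace it. Reports are mixed, so test your own line. Include 250 ng/mL from first plating, with a smaller culture lacking it. Run vehicle and crizotinib with and without HGF, taking starting and final counts. If the line is dependent, expect clear inhibition only with HGF. Don't infer resistance wherever controls fail to grow.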